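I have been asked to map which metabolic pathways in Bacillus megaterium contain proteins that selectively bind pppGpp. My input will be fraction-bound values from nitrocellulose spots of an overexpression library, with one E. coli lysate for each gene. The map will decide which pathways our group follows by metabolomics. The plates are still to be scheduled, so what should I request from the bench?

Each value comes from a whole lysate, and hits are called against their plate. A real target can just miss without competitor yet rank high with GTP, leaving a hole in my map. That gain is known for one protein only, and lower background and run variation both remain possible explanations. I will request every plate with and without 100 µM unlabeled GTP, keep wells more than 2.5 standard deviations above their plate mean in either pass, and map the GTP-resistant candidates that purified-protein binding curves confirm.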